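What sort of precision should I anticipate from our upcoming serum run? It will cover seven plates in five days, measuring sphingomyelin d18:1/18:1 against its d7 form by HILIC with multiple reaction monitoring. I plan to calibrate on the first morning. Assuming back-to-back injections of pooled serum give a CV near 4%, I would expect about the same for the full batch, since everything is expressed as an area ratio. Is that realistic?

Calibrate on every plate, and don't budget on 4% for the full batch. Consecutive injections cannot reveal changes over days. Although these assays usually have steady slopes, a large batch can drift, particularly for sphingolipids, and the d7 form is no guarantee against it. If the response ratio gains a fifth by day five, your first curve will overstate those samples by about a fifth.

Position the seven curves at regular intervals, and inject pooled serum every 20–30 samples. Follow the pool's area ratio alongside the slopes, then calculate its concentrations twice, from the first curve and from the closest in injection order.

Where ratios and slopes rise or fall together, this design can bring the CV to around half its single-curve value, though some scatter will remain. A combined fit of all seven curves would retain the trend.

Movement in the slopes alone should send you to check the calibrators. Keep the first morning's curve if both measures stay within replicate scatter, and report from the closest curve if they move together.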